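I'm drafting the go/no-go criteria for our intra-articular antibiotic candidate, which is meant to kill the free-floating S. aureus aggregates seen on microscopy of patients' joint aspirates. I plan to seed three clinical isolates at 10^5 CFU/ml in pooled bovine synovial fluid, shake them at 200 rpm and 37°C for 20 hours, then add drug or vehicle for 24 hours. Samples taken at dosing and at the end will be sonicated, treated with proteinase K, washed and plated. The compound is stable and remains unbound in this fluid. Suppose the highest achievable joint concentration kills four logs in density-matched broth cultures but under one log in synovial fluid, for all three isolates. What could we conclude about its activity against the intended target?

Four logs of killing in broth against under one in synovial fluid is a large gap, and it holds for three isolates. The natural reading is that aggregation protects the bacteria and the candidate fails against its target.

Several other explanations look weak. The compound is stable and unbound, so lost exposure is unlikely. Matching density addresses a simple inoculum effect. Washing limits drug carryover, while sonication and proteinase K at both time points should limit miscounting of clumps. Slow growth in synovial fluid could contribute, but that may happen in a joint too. I believe the poor killing in these cultures.

Yet if we dropped the compound and it later proved able to kill patients' aggregates, I would look first at what had grown in the flask. The target is clusters seen under a microscope. Here, S. aureus multiplies for twenty hours in a fluid whose proteins bridge cells together, while continuous swirling brings clusters into repeated contact. That could gather much of the population into one or a few dense masses, millimetres across, though labs report mixed results on how large aggregates grow in such cultures. Their interiors could be starved, short of oxygen and poorly reached by drug to a degree that small suspended clusters are not.

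Might 200 rpm instead keep the aggregates small? It could, depending on the vessel and fluid, but orbital shaking also concentrates material centrally, and fibrin-bound clumps can be tough. I consider oversized masses a substantial risk. Nothing in the planned readout would reveal them, because the samples are dispersed before counting. Agreement among isolates offers little reassurance when all three share the same culture conditions.

I would conclude that the compound kills poorly in this particular culture, with activity against the intended aggregates still unresolved. I would make the no-go criterion conditional on one check, which is to inspect and image the undispersed cultures at dosing and compare aggregate sizes with those in the aspirates. Under one log should count as a no-go only when most of the biomass is in patient-sized clusters. I am confident that condition is needed, though only moderately confident that the present protocol would fail it.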